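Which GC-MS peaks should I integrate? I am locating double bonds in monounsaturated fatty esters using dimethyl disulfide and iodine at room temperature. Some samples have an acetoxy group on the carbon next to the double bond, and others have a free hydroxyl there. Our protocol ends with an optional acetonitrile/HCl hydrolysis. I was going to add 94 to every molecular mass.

Adding 94 suits only your unhydrolyzed alcohols, which give mainly the ordinary bis(methylthio) adduct within a day. The acid step destroys that adduct and leaves mostly allylic thioethers, so inject beforehand.

For the acetates, allow four days and subtract 12 instead. SMe displaces acetate and lands at either end of the allylic unit, producing two isomeric alkenes. Tris(methylthio) products, 94 above these, remain minor. Integrate overlapping isomers as a mixture. The pair locates only a three-carbon stretch, so find the oxygen in a separately hydrogenated sample to place the original bond.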